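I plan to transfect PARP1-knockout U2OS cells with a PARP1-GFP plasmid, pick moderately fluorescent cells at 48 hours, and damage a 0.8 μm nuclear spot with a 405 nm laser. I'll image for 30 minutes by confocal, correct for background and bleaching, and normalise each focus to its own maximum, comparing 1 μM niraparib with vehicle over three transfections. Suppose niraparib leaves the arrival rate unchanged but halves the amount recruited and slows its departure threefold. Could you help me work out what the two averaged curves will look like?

I first need to follow the normalisation. If a vehicle focus peaks at 100 units above background and a niraparib focus at 50, dividing each by its own maximum makes both 1. The halving disappears, while the timing survives.

Could the tag or plasmid expression distort that timing? GFP adds 27 kDa to a 113 kDa protein, which slows free diffusion by roughly 7%. Even at an effective diffusion coefficient of a few square micrometres per second, PARP1 crosses the spot in under a second, against accumulation over tens of seconds and departure over minutes. Both groups carry the same fusion, with no native PARP1 competing, and moderate expressers limit overload. Absolute rates might differ somewhat from native ones, but I see nothing large enough to obscure a threefold difference.

Does anything run out? The damaged volume is roughly 1 to 2 femtolitres in a nucleus of roughly 1,000, so even tenfold enrichment takes only a percent or two of the pool. Nuclear PARP1 may be micromolar, but a millilitre of medium holds a nanomole of niraparib, against roughly a picomole or less of PARP1 in all the cells. Neither supply is limiting.

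For illustration, I'll take a rough vehicle decay half-time of 3 minutes, giving 9 with niraparib. Nine minutes after the peak, the curves would stand at about 0.13 and 0.5. By 30 minutes, vehicle would be at baseline and niraparib near 0.1, so the window is adequate.

I expect two curves that rise almost together and peak near 1 within about a minute, with niraparib perhaps peaking slightly later and then declining three times more slowly. The averages will peak just below 1 because cells peak at different times. The niraparib curve will lie above vehicle throughout the decline, with no sign of its halved recruitment. To show that, I would also plot focus intensity relative to each cell's pre-damage nuclear signal.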